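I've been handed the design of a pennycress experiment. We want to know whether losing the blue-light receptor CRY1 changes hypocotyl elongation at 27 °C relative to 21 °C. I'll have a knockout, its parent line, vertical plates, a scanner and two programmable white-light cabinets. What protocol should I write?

Assigning a gene a role from one environment is risky when its product senses part of that environment. The difference between genotypes can then reflect my settings as much as the gene. Depending on the lamps and timetable, I could call CRY1 either a brake on warm growth or a helper.

Arabidopsis gives grounds for that suspicion. Without long nights, wild type warmed from germination barely responds at 100 μmol m⁻² s⁻¹, while cry1 responds strongly. At about 10, or at 100 after four cool days, wild type responds strongly and has the larger percentage. The evidence is narrow and the cause unresolved. Short days can also restore wild type's response in bright light.

Pennycress may differ, so I'll select intensity, schedule and photoperiod in one pilot. Both lines will get 10, 40 and 100, in long and short days, with four days of treatment starting immediately or after four at 21 °C. I'll use 30 seedlings per group and three biological replicates, and report lengths and percentages separately for each regime.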